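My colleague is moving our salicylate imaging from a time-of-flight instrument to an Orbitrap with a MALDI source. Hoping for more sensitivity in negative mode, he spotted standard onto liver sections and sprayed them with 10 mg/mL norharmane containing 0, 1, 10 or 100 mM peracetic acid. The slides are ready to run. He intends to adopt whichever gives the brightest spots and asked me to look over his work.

The ions come from matrix crystals formed on the tissue, whichever analyzer detects them. Peracetic acid gives fine, uniform crystals and stronger salicylate signal around 5 mM. Expect little from 1 mM and a loss at 10 mM, so his tenfold steps could miss the entire benefit.

He should spray fresh spotted sections at 0, 2, 3.5, 5 and 7 mM in triplicate and examine them under polarized light. He should adopt an evenly coated condition whose gain exceeds replicate scatter, taking the lower in a tie. The exact optimum remains uncertain.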